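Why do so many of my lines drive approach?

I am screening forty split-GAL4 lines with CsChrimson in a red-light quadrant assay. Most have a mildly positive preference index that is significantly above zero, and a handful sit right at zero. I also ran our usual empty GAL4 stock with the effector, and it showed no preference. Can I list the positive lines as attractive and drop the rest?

Best answer: Not yet, because you need an empty split-GAL4 control. With the effector, that genotype can be consistently drawn to red light even where ordinary empty GAL4 is indifferent. Evidence on how widely this happens is limited, so measure it yourself. Cross a stock with both empty hemidrivers to your effector, and run it alongside your lines under identical conditions. For each line, test ΔPI = mean line index − mean control index, correcting for multiple comparisons. Your mildly positive lines may prove ordinary, while those at zero may be your real hits, driving avoidance.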